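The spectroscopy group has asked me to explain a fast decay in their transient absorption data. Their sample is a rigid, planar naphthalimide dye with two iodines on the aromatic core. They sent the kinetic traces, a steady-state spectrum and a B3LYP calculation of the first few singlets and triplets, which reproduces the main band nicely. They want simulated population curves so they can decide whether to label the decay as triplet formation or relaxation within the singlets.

The label will rest on my simulated crossing time, so I need to ask what supplies the coupling. Between ππ* states I expect just a few cm⁻¹. Reaching hundreds takes a switch between perpendicular p orbitals on one iodine, which points to excitations from its in-plane lone pair. These nπ* states are high, dark and charge-transfer in nature, so the good spectral fit says nothing about them. B3LYP can put them over 1 eV too low, and half the gap means about four times the mixing. I could match the decay for the wrong reason.

I'll start with ten ADC(2) roots per spin and keep adding until I see both iodines' nπ* states and the lowest C–I σ* excitations. Using the same triple-zeta basis and pseudopotential, I'll identify their counterparts in B3LYP, M06-2X and Tamm–Dancoff BHLYP. Anything that seriously underestimates them is out, even if the survivors overshoot S1. The strongly coupled upper states then go into the dynamics.

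How much the functional shifts crossing times isn't established. I'll repeat some trajectories with another survivor before offering an assignment.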